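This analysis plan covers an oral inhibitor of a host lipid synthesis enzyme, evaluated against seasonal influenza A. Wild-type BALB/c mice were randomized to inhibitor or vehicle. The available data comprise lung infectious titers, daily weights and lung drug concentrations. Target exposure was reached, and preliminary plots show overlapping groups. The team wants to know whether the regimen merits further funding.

The standard treatment comparison will govern the decision. Host-directed drugs can fail misleadingly in animals lacking interferon receptors, which calls for comparing primary cells from that strain and from normal mice. These BALB/c mice have working receptors, so that comparison is unnecessary. We will estimate the difference in mean log10 lung titer with a 95% confidence interval and analyze weights with a repeated-measures model. If the interval excludes the prespecified minimum useful titer reduction, we will accept the negative result and recommend ending work on this regimen.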